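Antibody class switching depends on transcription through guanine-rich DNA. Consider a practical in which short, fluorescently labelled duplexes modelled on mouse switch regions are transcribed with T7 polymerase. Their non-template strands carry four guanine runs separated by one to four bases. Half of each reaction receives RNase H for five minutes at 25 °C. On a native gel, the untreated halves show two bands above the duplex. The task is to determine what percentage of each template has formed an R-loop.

Take the measurement from the untreated half, exciting the DNA dye directly:

R-loop % = 100 × (faster shifted band + slower shifted band) / total lane DNA signal.

The displaced strand can fold into a G-quadruplex (G4). The faster R-loop contains a G4 made of DNA alone, and the slower contains one made of DNA and RNA. Mild digestion usually removes the slower species but spares some of the faster, especially when the G4 loops are short. Scoring only the lost signal therefore penalises the templates with the closest guanine runs.

Three controls support the assignments. Replacing GTP with 1 mM ITP plus 4 mM GMP weakens the hybrid and should abolish both bands. Using 7-deaza-GTP plus GMP should abolish only the slower. A G4-only marker, made by cooling the DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200, should run well below both.

Resistance has not been seen consistently across laboratories, so check your template and enzyme with digestion time courses at 25 and 37 °C beside the marker.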